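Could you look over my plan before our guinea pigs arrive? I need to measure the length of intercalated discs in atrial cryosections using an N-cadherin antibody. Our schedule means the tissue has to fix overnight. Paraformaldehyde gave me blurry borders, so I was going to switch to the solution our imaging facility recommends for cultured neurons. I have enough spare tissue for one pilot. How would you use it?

If that solution is acidified glyoxal, I wouldn't adopt it unchanged. Its acetic acid can leave mouse heart junctions as faint as overnight paraformaldehyde does. Make your starting fixative from 1.5 mL of 40% glyoxal and 18.5 mL PBS, with nothing else, and use it overnight at 4°C. I'm extrapolating from modest mouse evidence, so divide your tissue among that, the same with 0.8% acetic acid, the same with 20% ethanol, and short and overnight paraformaldehyde. Divide disc brightness by neighboring background, and keep an additive only if it helps.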